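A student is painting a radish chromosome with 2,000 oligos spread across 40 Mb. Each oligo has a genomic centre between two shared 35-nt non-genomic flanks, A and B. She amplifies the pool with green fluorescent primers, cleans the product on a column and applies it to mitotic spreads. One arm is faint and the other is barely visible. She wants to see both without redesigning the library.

**1. How does her signal arise?**

PCR produces two strands, each with one primer dye, and both hybridize to the denatured chromosome. One displays A and B, while the other displays their reverse complements. Four kinds of binding site therefore sit unused.

**2. What should she add?**

She needs four secondary oligos, green-labelled at both ends: A, B and both reverse complements, each lacking the 2 nt beside the genomic centre. She combines about 1 µL of a 10 µM premix with 1 µL of probe in hybridization mix, totalling 18–20 µL. Everything is denatured together, hybridized to a denatured slide overnight at 37°C, and washed normally.

**3. Would two be better, since they could not pair with each other?**

No, because pairing in solution costs less than leaving half the sites vacant. Maximum dyes per strand equal 1 + 2 × (flanks occupied), averaging three with two secondaries and reaching five with four. These are theoretical limits, and radish needs its own validation. She should compare zero, two and four on the fainter arm at equal exposure.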